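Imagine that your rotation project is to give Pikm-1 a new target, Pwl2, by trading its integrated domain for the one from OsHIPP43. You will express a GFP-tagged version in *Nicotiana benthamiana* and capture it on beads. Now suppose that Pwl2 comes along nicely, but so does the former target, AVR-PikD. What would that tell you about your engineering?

You may well have succeeded. This chimera really does capture AVR-PikD, yet that effector triggers no cell death and shows no detectable binding to the purified replacement domain. Remove the integrated domain entirely, and AVR-PikD still comes down! A co-IP reports association anywhere on the bait, which is why you include that deletion from day one. To learn about recognition, ask the leaf. Supply the helper Pikp-2, compare each effector with no effector, and verify that AVR-PikD activates the unmodified receptor. When Pwl2 alone activates your chimera, keep it and call the specificity switched.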